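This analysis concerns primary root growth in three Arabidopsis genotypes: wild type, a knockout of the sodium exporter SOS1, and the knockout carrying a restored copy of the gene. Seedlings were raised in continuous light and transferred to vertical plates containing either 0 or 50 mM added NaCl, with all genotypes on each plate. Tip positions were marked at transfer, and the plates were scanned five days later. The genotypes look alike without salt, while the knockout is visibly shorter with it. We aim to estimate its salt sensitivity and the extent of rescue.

Most analysts would begin by comparing growth on salt with growth on control medium for each genotype, and we will do so. Similar roots on control plates would deserve more caution if we were looking for a mild defect in auxin synthesis, which routine lighting can hide and which vertical growth through three dark and four light days can reveal. Our mutation affects sodium export, and the relevant challenge is already in the medium. The existing scans therefore suit the question.

1. Images will be coded so that the person tracing them does not know genotype or treatment.
2. New growth will be measured along each root from the transfer mark to the tip. Roots broken during transfer and contaminated plates will be excluded and listed. Intact roots that stopped growing will be retained.
3. Measurements will be averaged by genotype within each plate, because salt was applied to whole plates.
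4. Relative growth will be calculated for each genotype as 100 × mean elongation with salt / mean elongation without salt. Absolute elongation will be shown beside it.
5. Log-transformed means will be fitted with a mixed model containing genotype, salt and their interaction, with plate as a random effect. We will inspect the residuals, and use the original scale if any mean is zero.
6. Three planned contrasts will compare the salt response of the knockout with wild type, the restored line with the knockout, and the restored line with wild type. We will report 95% confidence intervals and Holm-adjusted P values.

A greater loss of growth in the knockout will be read as salt hypersensitivity. A smaller loss in the restored line will be read as rescue, and its remaining difference from wild type will indicate how complete that rescue is. Figure legends will give the medium, transfer age, orientation and light regime.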